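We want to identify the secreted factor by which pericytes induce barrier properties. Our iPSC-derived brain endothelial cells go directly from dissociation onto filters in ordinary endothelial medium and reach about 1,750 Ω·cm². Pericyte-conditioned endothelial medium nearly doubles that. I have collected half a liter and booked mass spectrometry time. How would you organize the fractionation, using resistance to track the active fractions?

Check your assay before fractionating, or you may purify something that only relieves plating stress. Even fresh cells can lose half their resistance when replated without ROCK inhibitor, and conditioned medium can restore it. Seed cells with and without 10 µM Y-27632, withdraw it at 24 hours, and give each set conditioned or unconditioned medium. Follow them for a week across three differentiations, since your line may behave differently. Pursue an inducing factor if conditioned medium outperforms a high, stable, inhibitor-treated control, and screen fractions on that background. If it only helps untreated cells catch up, your assay is tracking recovery.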